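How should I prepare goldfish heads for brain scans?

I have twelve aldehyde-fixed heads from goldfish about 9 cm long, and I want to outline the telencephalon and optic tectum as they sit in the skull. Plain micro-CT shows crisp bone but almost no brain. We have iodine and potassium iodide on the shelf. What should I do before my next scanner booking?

Most people would drop the intact heads into iodine, but the lenses absorb so much that they harden the X-ray beam. The resulting bands and streaks can falsely darken nearby brain, however clean your unstained scans look.

Take both lenses out first. Make a small cut at each corneal margin, sever the ligament and muscle holding the lens, and lift it out without tugging. Leave the eye cups in place to protect the optic nerves and brain. The skull can stay closed, because stain replaced daily reaches a small fish's brain within days.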